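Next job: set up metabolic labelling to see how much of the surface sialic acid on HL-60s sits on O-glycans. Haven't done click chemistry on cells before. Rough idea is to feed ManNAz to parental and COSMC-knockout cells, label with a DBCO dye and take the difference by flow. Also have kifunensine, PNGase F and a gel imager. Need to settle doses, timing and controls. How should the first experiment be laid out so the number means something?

Your design works, but the difference measures COSMC-dependent labelling, which only approximates the O-glycan share. Knockouts can still make sialyl-Tn, and may differ in sugar incorporation or N-glycan sialylation. I'd use kifunensine for a second estimate.

Run parental and knockout cells, each with and without kifunensine, with a matched DMSO control lacking azido sugar for all four. Use peracetylated Ac4ManNAz, which enters cells far better than the free sugar. Pilot 10, 25 and 50 µM, and take the lowest dose giving good signal with normal growth, probably 25 µM. Start 10 µM kifunensine 24 hours ahead, then seed at 200,000 cells/mL and label for 48 hours with the inhibitor present. Keep DMSO at or below 0.1%, since it can differentiate HL-60s.

Wash twice and stain 500,000 cells in 100 µL of PBS with 1% BSA and 10 to 20 µM sulfonated DBCO dye for an hour on ice. Hydrophobic dyes enter cells and raise background. Wash three times, add a viability dye and read live singlets. Keep sodium azide out of the buffers because it consumes DBCO.

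Subtract each matched background from the median fluorescence. Your first estimate is parental minus knockout, divided by parental. The second is the same difference between the kifunensine-treated lines, still divided by untreated parental. Agreement argues against N-glycan compensation. Signal remaining in treated knockouts mainly reflects glycolipids, sialyl-Tn and residual complex N-glycans.

Include a broad-specificity sialidase treatment to confirm that the signal is surface sialic acid, and check kifunensine by loss of PHA-L staining. Stain the sialidase-treated cells with PNA too, since the COSMC homolog COSMC2, if expressed in HL-60s, may sustain a little core 1 in the knockout and slightly lower both estimates. Repeat on three days, ideally with a second clone or a rescue.

As a cross-check, lyse clicked cells, treat half with PNGase F after denaturation, and image the gel before staining for total protein. Resistant signal approximates the O-linked share on proteins. Report both results as fractions of labelled sialic acid, since incorporation isn't necessarily equal across glycans.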